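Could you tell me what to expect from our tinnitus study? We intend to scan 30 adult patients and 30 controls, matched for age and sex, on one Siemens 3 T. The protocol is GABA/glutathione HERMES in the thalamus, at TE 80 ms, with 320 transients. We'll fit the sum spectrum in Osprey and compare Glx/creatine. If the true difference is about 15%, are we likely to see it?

Age imbalance is the usual concern in such comparisons, and your matching deals with it.

What matters more is that your outcome is a by-product of a scan tuned for other compounds. A by-product can be measured poorly even from plentiful data, and its error adds to the real spread between people, burying modest effects. Here that is Glx, weakened at 80 ms and probably hard to separate from overlapping signals, though that cause is unproven. I would expect a nonsignificant result, which you might wrongly read as normal thalamic Glx.

The sum spectrum looks safe because it keeps all 320 transients and subtracts nothing. In adults, however, its Glx can depend on linewidth and have a larger coefficient of variation (CV) than Glx from the GABA difference spectrum. Round thalamic figures are 55% for the sum, 35% for the difference and 20% for short-TE PRESS. For 80% power you need about 16 × (CV/d)² people per group, where d is your 15%. That gives roughly 215, 87 and 28, respectively.

Recruiting more people or applying a conversion factor won't make either HERMES estimate a replacement, because neither reliably ranks individuals as PRESS does. Add short-TE PRESS in the same voxel as your primary outcome. These figures don't hold in every lab, so check all three CVs and their measures' correlations with linewidth before unblinding, and revise the sample size accordingly.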